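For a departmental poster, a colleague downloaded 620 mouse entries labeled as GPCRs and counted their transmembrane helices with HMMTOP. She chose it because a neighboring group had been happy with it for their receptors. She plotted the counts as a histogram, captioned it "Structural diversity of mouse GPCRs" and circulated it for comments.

Review: The spread may reflect one prediction error recurring across relatives. Reputable tools, including profile-based ones, can miscount as much as half of even this familiar family. The neighbors' success is no guarantee, because labs get mixed results, and HMMTOP and TMHMM can swap places between GPCR collections for unknown reasons. Remove signal peptides, then check both tools and a few others against well-characterized mouse receptors from each large subfamily. For the poster, plot curated counts, noting that many are predictions. Any claim of diversity needs an experimentally constrained consensus and inspection of the exceptions.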